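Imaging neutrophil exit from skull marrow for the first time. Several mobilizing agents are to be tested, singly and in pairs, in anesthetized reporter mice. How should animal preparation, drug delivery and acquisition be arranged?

Image through the intact frontal bone, with catheters placed beforehand so that each mouse provides an undisturbed baseline and one treatment.

1. Anesthetize with isoflurane, maintaining at 1 to 1.5%, with feedback heating to 37 °C, eye ointment and pulse oximetry.
2. Place a tail vein catheter and a subcutaneous line. Give analgesia, reflect the scalp, fix a head holder and keep the bone wet.
3. Label vessels with fluorescent dextran of 70 kDa or larger, and choose two or three sinusoidal fields.
4. Record 20 minutes of baseline, taking 50 µm stacks in 4 µm steps every 30 to 60 seconds. For two-photon GFP imaging, use about 920 nm at minimal power.
5. Deliver chemokines slowly intravenously in 50 to 100 µl, allowing for dead volume. Give AMD3100 subcutaneously, typically at 5 mg/kg, because intravenous boluses can kill.
6. Record for an hour after chemokines, or two to three after AMD3100 or G-CSF, then take a terminal blood count.

Establish vehicle and single agents first. Pilot pairs at reduced doses, 30 to 60 minutes apart, since individually tolerated agents can depress circulation together under anesthesia. If you pair AMD3100 with intravenous CXCL1, give AMD3100 first and keep that gap, because simultaneous injection can kill mice rapidly. This varies between labs, so check breathing and oxygenation continuously after the second injection in your pilot.

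Score exits per vessel length, with mice as replicates. If cells stall, check temperature and blood flow first. A fast CXCR2 agonist makes a good positive control for your first session.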